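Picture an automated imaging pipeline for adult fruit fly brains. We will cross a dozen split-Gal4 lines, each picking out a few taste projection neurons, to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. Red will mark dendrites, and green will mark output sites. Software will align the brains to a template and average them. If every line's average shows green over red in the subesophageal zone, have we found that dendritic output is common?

We have not. In the adult fly, this stock gives green in that zone with different taste projection drivers, sparse ones included, whether their neurons have dendrites or axon endings there. Averaging suppresses random noise but preserves whatever the brains share, and all of ours share one reporter. Stray expression of it is the leading suspect, though that remains a guess.

So give the pipeline one more genotype, the reporter stock crossed to flies with no Gal4. Stain several of these brains with the rest, keeping reporter copy number and acquisition identical. Leaving out the primary antibody won't do, because that doesn't test for unwanted GFP. Compare location by location, and retain what clearly exceeds the control range. Don't mask the whole zone, since real terminals lie there too.

Then return to individual brains, even if the controls are dark. Try a third-color membrane label, preferably in single-cell clones, and see whether the spots follow branches in single optical sections. Next ask whether tagged Bruchpilot-short, a separate release-site marker with its own driverless control, labels those branches. Award dendritic output only where both answers are yes.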